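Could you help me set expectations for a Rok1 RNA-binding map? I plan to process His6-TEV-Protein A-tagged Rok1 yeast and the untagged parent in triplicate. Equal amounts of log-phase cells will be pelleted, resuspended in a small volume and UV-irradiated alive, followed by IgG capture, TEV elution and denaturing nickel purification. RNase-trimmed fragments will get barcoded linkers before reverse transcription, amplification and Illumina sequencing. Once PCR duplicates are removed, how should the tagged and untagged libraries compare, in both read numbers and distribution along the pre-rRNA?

Your cells will be pelleted and concentrated before irradiation, and yeast ribosome synthesis responds to nutrient stress within minutes. To change the map substantially, though, handling would have to empty Rok1's usual sites or send it to new ones. A prompt harvest mainly alters the supply and proportions of precursors, while Rok1's position is set by their structure. Yield and relative peak heights may shift, but the main sites should remain.

Expect far more unique reads from the tagged strain, roughly tenfold or more, provided you don't equalize the libraries when pooling. Very little RNA survives both purification steps without a tagged protein, so the untagged libraries should collapse to few molecules after deduplication. These will be mostly scattered mature rRNA fragments, with some recurring background peaks, often in 25S.

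The tagged replicates should share distinct peaks, mainly within 18S and probably prominent around expansion segment ES6, consistent with Rok1's role in releasing snR30. Compare deduplicated counts as well as normalized profiles, since scaling to reads per million exaggerates the sparse control's peaks.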